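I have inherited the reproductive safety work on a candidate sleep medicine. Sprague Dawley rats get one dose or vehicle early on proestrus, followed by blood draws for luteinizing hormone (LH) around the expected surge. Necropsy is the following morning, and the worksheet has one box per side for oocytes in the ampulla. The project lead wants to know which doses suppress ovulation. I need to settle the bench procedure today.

What would a zero in that box mean? The drug might have stopped ovulation, postponed it or brought it forward. In the last case, the oocytes could have left the ampulla before I look, and my LH samples could be flat too. I would be reporting suppression in a rat that had ovulated.

So I need both oviducts whole, and the worksheet needs columns for position and damage. I will first check that vehicle rats have swollen ampullae with cumulus masses. Wherever an ampulla is slim or empty, I will work down the remaining tube with fine needles in buffered saline, counting and locating every oocyte.

For each dose, I will list rats with ampullary oocytes, rats with oocytes further along, and rats with two fully searched, empty ducts. Only the last count as having no detected ovulation by necropsy. Surge status gets its own column.

The evidence behind this worry is slight and comes from stressed mice, so I cannot predict what this drug will do. If I find oocytes downstream, I will request an earlier necropsy group to confirm the timing.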